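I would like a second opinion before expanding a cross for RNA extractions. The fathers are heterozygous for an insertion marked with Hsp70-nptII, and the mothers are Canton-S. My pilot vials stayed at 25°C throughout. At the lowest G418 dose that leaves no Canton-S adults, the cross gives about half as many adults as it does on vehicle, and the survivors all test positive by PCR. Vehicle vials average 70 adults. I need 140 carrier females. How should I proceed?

Scale up exactly as you ran the pilot. Hsp70-driven markers need heat shock when their basal expression cannot protect carriers, which can happen with hph or with a weakly expressed insertion. The warning sign is a cross yielding far less than half its vehicle count at a dose that kills non-carriers.

Your cross yields about half, and the survivors are carriers. Only half the offspring inherit the insertion, so essentially all of those are already surviving at 25°C. Heat has nothing to rescue and could disturb the expression profiles you want to measure.

Keep the same dose, food preparation, number of parents and direction of cross. Expect 70 × ¼, or about 17 carrier females per vial, since half the offspring are carriers and half of those are female. Eight vials would only just reach 140, so set up ten or eleven to cover infertile crosses. Collect through day 21, and include a Canton-S vial on each batch of drug food to confirm that it still kills. Recalibrate if you change marker or insertion site.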